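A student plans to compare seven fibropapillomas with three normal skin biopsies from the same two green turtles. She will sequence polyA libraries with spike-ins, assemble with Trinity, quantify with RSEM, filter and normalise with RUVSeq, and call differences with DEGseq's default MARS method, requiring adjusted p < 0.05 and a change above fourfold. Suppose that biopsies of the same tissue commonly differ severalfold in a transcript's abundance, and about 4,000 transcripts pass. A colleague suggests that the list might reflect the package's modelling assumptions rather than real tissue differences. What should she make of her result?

The obvious reading is that about 4,000 transcripts differ between tumour and skin. The data were normalised, the p-values were adjusted, and fourfold is a substantial change. Fibropapillomas also differ from skin in growth and cell composition, so many real differences are expected.

What could undo this is the source of the p-values. MARS models the random sampling of reads, effectively asking whether two counts differ by more than they would if the same RNA were sequenced twice. It does not estimate variation between biopsies. That would matter little if biopsies of one tissue were nearly identical, but at 1,000 reads, counting noise is roughly 3%, whereas her biopsies differ severalfold. The test therefore greatly understates the uncertainty, and almost any sizeable difference in a well-expressed transcript will look highly significant.

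Her safeguards do not repair this. Multiple-testing adjustment needs valid p-values to begin with. RUVSeq can remove shared unwanted variation, but leaves much of each transcript's biological scatter. The fourfold cutoff helps, yet with only three skin samples, one unusual biopsy can push a ratio past it, and a Trinity assembly offers tens of thousands of opportunities for that to happen. The ten biopsies also represent only two animals.

She should reanalyse the counts, preferably at gene level, in edgeR or DESeq2, which estimate biological variation, and include turtle as a blocking factor. She should then check that each change runs in the same direction in both animals. The list will probably shrink, with large, consistent differences surviving, and it will describe these two turtles rather than the species.

The colleague's concern holds. The 4,000 transcripts are candidates that probably include many real changes, but their false discovery rate is not controlled at 5%, and she should not report them as established differences.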